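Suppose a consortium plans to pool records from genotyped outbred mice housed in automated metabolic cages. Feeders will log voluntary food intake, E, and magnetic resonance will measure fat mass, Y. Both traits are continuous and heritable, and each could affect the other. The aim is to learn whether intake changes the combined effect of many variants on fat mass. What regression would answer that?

The usual approach sums variant-by-intake effects into a score, S_int, and tests S_int×E. Its flaw is that it also responds when fat mass is the modifier.

To see why, center the traits and let intake arise as

E = a + b·gY + e,

where a and g are genetic values and e is noise. Give Y no interaction at all. The association between E and Y now varies with g, so a variant-by-E scan of Y yields weights that track g. Hence S_int×E contains a term roughly proportional to g²Y. Taking g independent of Y for simplicity,

Cov(g²Y, Y) = mean(g²) × Var(Y),

which is positive. Fat mass is predicting itself. A second colony would carry the same term, so replication would probably repeat the error.

We therefore need a stand-in for intake that lacks gY. Its additive polygenic score, S_E, qualifies, being just a weighted sum of alleles.

1. In 80% of the mice, run a variant-by-E scan of Y and an additive scan of E.
2. In the other 20%, compute S_int, S_E and fat's additive score, S_add.
3. Fit Y ~ S_add + E + S_int + S_int×S_E + covariates, accounting for relatedness, and test the product.
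4. Swap the traits, repeat the scans and test, and correct for both directions.
5. On the mouse genotypes, simulate no interaction and a plausible interaction each way in turn, matching heritabilities, correlation, skew and residual variance. Run both products both ways.

The substitution works for traits simulated on tens of thousands of human genomes, with exposure heritability near 0.5 and a large interaction. A smaller, related mouse population may behave differently, and a lone significant direction could reflect unequal power. The consortium should run step 5 first, and propose a direction only if false positives stay near 5% with useful power each way.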